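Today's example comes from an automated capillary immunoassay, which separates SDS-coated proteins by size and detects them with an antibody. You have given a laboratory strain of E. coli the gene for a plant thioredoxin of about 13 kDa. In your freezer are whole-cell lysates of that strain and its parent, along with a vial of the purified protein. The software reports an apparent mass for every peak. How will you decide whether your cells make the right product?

Most people would run the purified protein and demand a lysate peak at the same position. But that comparison changes the protein's surroundings too. Lysate can slow a small protein, so a correct product may look too heavy and be rejected.

Give your standard the same surroundings, starting with your first run. Stir it into parent lysate before adding sample buffer, aiming for a signal like that of your test sample. Match the two lysates for growth conditions and cell equivalents. Now load four capillaries with standard alone, spiked parent, test lysate and plain parent. The first two tell you how far lysate moves the peak, and repeat runs tell you what tolerance to allow. Accept a test peak that matches the spiked parent and is missing from the plain parent.

Check that your vial holds the same mature, untagged protein, because mixing cannot cancel the mass of a tag. I should add that the evidence for slowing is narrow, resting on the fimbrial subunit CfaB in one slab gel system. Your spiked capillary tells you whether it happens here.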